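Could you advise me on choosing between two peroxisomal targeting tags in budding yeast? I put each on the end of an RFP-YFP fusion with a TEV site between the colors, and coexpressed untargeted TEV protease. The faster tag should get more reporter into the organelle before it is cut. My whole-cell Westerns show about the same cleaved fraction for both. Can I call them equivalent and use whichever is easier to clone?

Not yet. Peroxisomes accept folded proteins with partners attached, so TEV probably rides in on your reporter and cuts it there. That route has not been shown directly, but matching blots can conceal a roughly tenfold difference in import before cleavage.

Look at where the RFP ends up. A cut before import separates it from the tag and strands it in the cytosol, while a later cut leaves it inside.

1. Keep reporter expression fixed and vary protease about a hundredfold, adding a strain with none.
2. Take confocal images. YFP should always be punctate, as should RFP without protease.
3. Choose one protease level where both tags give measurable RFP in both compartments.
4. Outline peroxisomes using YFP, subtract background, and divide mean peroxisomal RFP by mean cytosolic RFP to get B.
5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085.

Take the tag with the higher f, treating the values as approximate, and confirm it on your intended cargo.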